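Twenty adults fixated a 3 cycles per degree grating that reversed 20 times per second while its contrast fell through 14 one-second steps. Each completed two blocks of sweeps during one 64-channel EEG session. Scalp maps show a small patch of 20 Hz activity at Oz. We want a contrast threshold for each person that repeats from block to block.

Reference to the mean of Oz, O1, O2, POz and Iz, after repairing bad channels. To see why, write each posterior voltage as response s, shared background c and independent noise e.

The whole-head mean contains little of the posterior background, so subtracting it leaves Oz with roughly s + c + e. Subtracting the cluster mean instead gives

Oz − (Oz + 4N)/5 = 0.8 × (Oz − N),

where N is the mean of the four neighbors. This approximate Laplacian cancels c. Including Oz merely contributes the 0.8, which drops out of z = (response amplitude − noise-bin mean) / noise-bin standard deviation.

If the neighbors carry a fraction k of the response, the signal-to-noise power ratio changes from

s² / (var c + var e) to (1 − k)²s² / (1.25 var e).

In this idealized model, losing half the response pays once shared noise exceeds twice the independent noise in amplitude. Faint steps then reach significance more consistently, steadying thresholds. Broad responses or mostly independent noise can erase the benefit, so compare z-scores and between-block agreement under both references.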